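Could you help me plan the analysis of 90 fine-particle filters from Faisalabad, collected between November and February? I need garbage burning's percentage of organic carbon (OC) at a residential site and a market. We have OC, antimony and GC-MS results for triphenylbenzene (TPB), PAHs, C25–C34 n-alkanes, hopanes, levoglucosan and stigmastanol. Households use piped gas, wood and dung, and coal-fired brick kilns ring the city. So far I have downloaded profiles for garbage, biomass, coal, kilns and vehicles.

Each concentration on your filters arises as a sum over sources, with each adding its OC multiplied by its marker-to-OC ratio: C_i = Σ_j F_ij S_j. Gas flames can have very high PAH ratios, so they leave a sizable chemical signal with very little carbon. If the model lacks gas, garbage can be scaled up to cover that signal, and TPB has only its own statistical weight with which to resist. Be prepared for an increase of roughly half from overlooking a percent or two of OC.

First, and most importantly, download a natural gas profile and put it in your base run. Decide on other small contributors by calculating F_ij S_j/C_i for every fitted compound, keeping those that explain an appreciable part of any.

Second, fit TPB alongside the PAHs, odd and even alkanes and remaining markers. The modified pseudo-inverse normalized matrix will reveal how heavily garbage leans on shared species, especially benzo[ghi]perylene, C30 and C32.

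Third, see whether kilns are collinear with biomass. Should you have to drop them, tell readers that their carbon could be unassigned or counted under another source.

Fourth, take gas out, change nothing else, and look at how every source moves. Expect little difference in R² and χ², so read them with the residuals and your knowledge of household fuels. Too much predicted TPB points to an inflated garbage term. Do not reward a run merely for leaving less OC unexplained.

Fifth, try other garbage and biomass profiles, one change per run. More smoldering can almost double garbage, and a dung-only profile can multiply biomass several times. Let stigmastanol and local practice guide your selection.

Last, correlate the logarithms of TPB and antimony as a rough check, anticipating a moderate relationship. Publish each site's base percentage with the spread from these reruns. My rough sizes rest on sparse evidence and should not serve as corrections.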